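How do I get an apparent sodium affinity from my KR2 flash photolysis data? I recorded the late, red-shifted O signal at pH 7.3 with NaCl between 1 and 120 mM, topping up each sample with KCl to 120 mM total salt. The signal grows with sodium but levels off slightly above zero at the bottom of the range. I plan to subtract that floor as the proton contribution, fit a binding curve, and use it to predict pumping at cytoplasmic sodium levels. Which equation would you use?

Repeat the series with N-methyl-D-glucamine (NMG), a bulky cation that is not transported, in place of potassium. Match sodium, pH and ionic strength at every point. KR2 pumps potassium weakly, and around 100 mM it gives a small O signal where 1 mM sodium alone gives almost none at neutral pH. Your floor is therefore probably due to potassium. Since your potassium falls as sodium rises, subtracting a constant will not correct it. Assign the excess over NMG to potassium, and confirm by titrating potassium at 1 mM sodium.

You can fit the NMG series to baseline + amplitude × [Na⁺]/(K + [Na⁺]), but that K describes an optical signal. O can change while transport does not, and its absence does not establish proton pumping. To predict pumping, fit stationary currents from whole-cell voltage clamp against pipette sodium, with and without potassium, since cytoplasm is rich in it.

Results differ between labs, and a general salt effect remains possible, so see whether the excess appears in your own matched buffers.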